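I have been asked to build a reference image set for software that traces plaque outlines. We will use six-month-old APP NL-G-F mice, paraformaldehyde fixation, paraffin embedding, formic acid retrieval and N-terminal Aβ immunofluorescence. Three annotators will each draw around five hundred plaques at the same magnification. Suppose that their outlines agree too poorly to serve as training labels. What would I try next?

I could tighten the drawing rules, but that assumes the true edge is still in the picture. These objects pass through a severe chemical treatment before anyone traces them. When a structure is not held firmly through such handling, its border can fade, and getting observers to agree merely standardises a guess.

Paraformaldehyde followed by formic acid makes N-terminal Aβ staining look diffuse in these mice. The likely reason is that fast-growing plaques are too lightly fixed, though this has not been proved. My annotators would be disagreeing over haze introduced in the laboratory, and the software could learn to call compact plaques diffuse. An Aβ42 stain would not alert me, since it looks much the same whichever fixative is used.

My next move, then, is new tissue fixed in Bouin's or Davidson's fluid, either of which yields solid plaques. I will perfuse a few mice with PBS and split each brain, giving one half a day in Bouin's and the other half paraformaldehyde. Both will be cut at 6 µm, receive four minutes of 98% formic acid, and be photographed at one exposure. The annotators will trace coded images from each. If fixation is the trouble, agreement should improve on the Bouin's halves, and I will make the reference set that way.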